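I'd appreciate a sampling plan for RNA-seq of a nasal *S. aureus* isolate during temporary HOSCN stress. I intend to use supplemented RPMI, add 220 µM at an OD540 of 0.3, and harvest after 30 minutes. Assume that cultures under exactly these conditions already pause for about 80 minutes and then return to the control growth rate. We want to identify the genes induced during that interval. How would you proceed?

Your 80-minute pause, followed by full recovery, is the deciding detail, because it puts the harvest comfortably within a reversible stall. I would recommend LB for someone trying to stall mid-log COL, which pauses there at about 135–250 µM but shows no notable delay in supplemented RPMI at up to 250 µM. Your isolate at your density already does what you need, so there is no reason to switch.

Raise three independent RPMI cultures to an OD540 of 0.3 and halve each. Treat one half with freshly prepared, enzyme-free HOSCN of measured concentration, and give the other as much buffer. Keep some of each after the RNA harvest for about four hours of density readings.

Plate before dosing and at harvest to confirm that viable numbers hold, since recovery can mask some killing. Check *merA* induction before making libraries, without demanding the roughly 30-fold Northern signal that applies to COL in LB.

Stay with RPMI, 220 µM and your 30-minute harvest.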